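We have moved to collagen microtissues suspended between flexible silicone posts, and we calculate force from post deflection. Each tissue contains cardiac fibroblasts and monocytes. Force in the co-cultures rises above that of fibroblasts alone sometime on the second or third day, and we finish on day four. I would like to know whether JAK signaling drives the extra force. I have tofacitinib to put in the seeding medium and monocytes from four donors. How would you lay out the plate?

Give most of the plate to different addition times, including tissues that spend their first day without drug. In fibroblast–monocyte collagen cultures, tofacitinib given at the start can miss an effect that a later dose reveals. Reading force from posts leaves that risk in place.

1. Image untreated tissues every 12 h to locate the rise in force.
2. If it starts near 48 h, assign triplicates per donor to vehicle or to 1 µM tofacitinib first given at 0, 24 or 36 h. Name 24 h as the primary comparison. That time rests on limited evidence from ordinary gels, so your best window may differ.
3. Add drug into the existing medium to retain secreted factors, giving other wells matched vehicle. Check that force has not already risen.
4. Include fibroblast-only tissues and a 5 µM SB-505124 control at seeding, since TGF-β receptor blockade tends to work early and fail late.
5. Subtract fibroblast-only force and compare arms with vehicle using paired donor means.

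Daily dosing from seeding may not substitute, because early exposure might itself change the cells. Accept a negative only after confirming phospho-STAT3 suppression in parallel tissues.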